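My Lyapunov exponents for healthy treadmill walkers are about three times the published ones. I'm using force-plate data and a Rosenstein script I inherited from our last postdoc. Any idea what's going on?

Most likely you're calculating a different quantity from those papers. Many use trunk motion, whose exponents aren't comparable with force or centre of pressure. The fit window also matters: the curve rises steeply at first, so a short fit can easily triple the slope. Plot it with the fitted line, and check whether your reference used 0 to 0.5, 0 to 1 or 4 to 10 strides. Vertical force tends to flatten within a stride and centre of pressure later, so match both signal and window.

Next, check the script's scaling. Look for a hard-coded sampling rate, per-stride versus per-step units (a factor of 2), squared distances (2) or base-2 logs (1.44). Then match the paper's filtering and resampling, typically 100 samples per stride.

To separate these, run a Lorenz signal (parameters 10, 28, 8/3). Roughly 0.9 per time unit points to your gait settings or signal, while triple that implicates the script.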